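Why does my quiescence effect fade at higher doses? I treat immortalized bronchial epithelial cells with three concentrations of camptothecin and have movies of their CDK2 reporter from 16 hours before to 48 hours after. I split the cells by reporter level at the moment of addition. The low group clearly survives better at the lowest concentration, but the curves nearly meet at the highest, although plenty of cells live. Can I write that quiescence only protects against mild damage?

You can't say that yet. Higher doses may be sending more of your high group into quiescence. If those cells become equally protected, the visible gap is the full gap multiplied by the fraction that keeps cycling. With nine in ten switching, only a tenth would show.

Go back to the movies and follow CDK2 in every founder and its progeny. Separate lineages that were low at addition, those that dropped later, and those that never dropped. Reasonable first cutoffs for dropping are a cytoplasm/nucleus ratio under 0.6 without division, or daughters staying at 0.5 or less from three hours past anaphase. Tune these on untreated wells, and discount dips right before death.

For every concentration, show the three proportions and three survival curves next to your original plot. Early deaths pile up among the never-dropped, so repeat the comparison starting from a fixed hour when most switching is over.

Then run p21 knockouts alongside parental cells, including solvent controls. Lacking spontaneous quiescence, they should suffer more from the drug if it protects, though p21's other roles prevent proof. This approach rests on one epithelial line over about two days, so test regrowth separately.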